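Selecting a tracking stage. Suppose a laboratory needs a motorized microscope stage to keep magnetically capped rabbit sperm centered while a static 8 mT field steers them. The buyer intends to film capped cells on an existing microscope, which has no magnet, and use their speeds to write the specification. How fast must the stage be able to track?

Specify the stage from swimming under guidance. Capped bull sperm travel about 1.6 times as fast along their paths at 5–10 mT, with no detectable frequency change, so magnet-free films read about 40% low. If the gain comes from restrained head turning, rabbit cells, with their different geometry, could respond differently.

Follow about ten rabbit swimmers with the field off, at 8 mT, and off again, measuring path speed and straight-line progress. Budget provisionally for 1.6 times field-free path speed, discarding that multiplier if no gain appears. Buy a stage that comfortably follows the fastest field-on swimmers.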